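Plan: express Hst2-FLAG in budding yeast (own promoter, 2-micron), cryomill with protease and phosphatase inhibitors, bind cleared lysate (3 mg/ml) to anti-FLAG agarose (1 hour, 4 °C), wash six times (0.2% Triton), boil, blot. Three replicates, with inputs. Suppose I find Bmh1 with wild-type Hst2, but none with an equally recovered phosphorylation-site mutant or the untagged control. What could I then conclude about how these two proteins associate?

Recovery of Bmh1 with tagged Hst2, but not from untagged lysate, argues against binding to the resin. Equal recovery of the mutant excludes a shortage of bait, and comparable inputs would exclude a shortage of Bmh1. Because Bmh1 is a 14-3-3 protein, a family that recognises phosphoserine and phosphothreonine motifs, docking at the phosphorylated site is the natural explanation.

The substitution could instead disrupt binding independently of phosphate, or another protein could bridge the pair. Neither is excluded, although both are less economical than ordinary 14-3-3 recognition. Expression from a 2-micron plasmid also raises Hst2 abundance, which limits claims about the amount of native complex, but nonspecific sticking through excess protein would hardly disappear with one site mutation.

The supported conclusion is that Hst2 and Bmh1 associate specifically in yeast extracts, and that detectable association requires the intact phosphorylation site, most likely because Bmh1 binds it when phosphorylated. The experiment alone does not prove direct contact or a requirement for the phosphate itself, and the mutant could retain weak binding that is lost during washing. Loss of binding after phosphatase treatment would support phosphate dependence, while purified Bmh1 binding phosphorylated but not unmodified Hst2 would establish both points.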